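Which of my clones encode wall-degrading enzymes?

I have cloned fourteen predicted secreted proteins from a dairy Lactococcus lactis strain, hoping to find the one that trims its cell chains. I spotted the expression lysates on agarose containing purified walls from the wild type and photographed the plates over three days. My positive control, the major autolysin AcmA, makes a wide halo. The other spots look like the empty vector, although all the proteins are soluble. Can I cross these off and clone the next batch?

Best answer: Your plates contain normally cross-linked walls, and a halo appears only when wall material disperses. An enzyme that makes a few cuts can leave that mesh standing and opaque. AcmA shows only that you can detect strong lysis, so keep your clones and rescreen on a weaker version of the same wall.

1. Obtain or build a poorly cross-linked derivative of your dairy strain. This matters most. Class A penicillin-binding protein mutants are candidates, if viable. Confirm by muropeptide analysis that monomers have risen relative to oligomers. Borrowing an unrelated strain could cost sensitivity, because your enzyme may barely attack its walls.
2. Grow the derivative and its parent to an OD600 of about 0.3, since exponential-phase walls can be easier to digest. Wash and autoclave the whole cells.
3. Treat half of each batch with trichloroacetic acid to remove wall polymers, then wash thoroughly. Keep the rest untreated. Some hydrolases need those polymers, while others work better without them.
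4. Pour the four substrates separately. Start near 0.2% weight/volume, the usual zymogram concentration, and adjust until the plates are visibly cloudy.
5. Spot equal amounts of every lysate, including both controls, on each substrate. Keep the plates humid and follow them for three days.
6. Purify any hit and confirm that it digests your wild type's walls in solution, testing native and stripped preparations. Then delete and complement its gene to see whether it affects chain length.

The support for this approach is narrow. It comes from one enterococcal enzyme in gels, and cross-linking is the likely rather than proven explanation. Your identically prepared parental plates will tell you whether the weaker substrate helps here. Even a clone that stays negative everywhere could encode a hydrolase that is misfolded or needs a partner.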